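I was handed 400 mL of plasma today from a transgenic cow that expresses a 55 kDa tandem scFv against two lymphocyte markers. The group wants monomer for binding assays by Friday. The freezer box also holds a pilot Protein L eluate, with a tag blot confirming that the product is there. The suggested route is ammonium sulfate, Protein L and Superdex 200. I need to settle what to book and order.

Protein L eluates from cow plasma can contain bovine immunoglobulin, whatever the charts say, probably because even slight retention of something so abundant adds up. I should expect IgG, albumin–product complexes and kappa chains near 50 kDa. That expectation rests on one construct, so I will check the pilot eluate.

My product has no Fc, which makes Protein G useful: it should catch the IgG and let the product go. After precipitating at 50% saturation and capturing on Protein L, I will neutralize, exchange into PBS at pH 7.2 and collect the Protein G flow-through. I need an ELISA to calculate removal as 1 − (IgG mass after / IgG mass before), plus a product recovery check.

Will Superdex handle the rest? Albumin complexes mostly emerge early, but the kappa species travels with monomer. So I need silver stain and 8% nonreducing gels, loading about 500 ng per fraction. In reduced samples, linked light chains should shift to 25 kDa. I will pool only the cleanest monomer fractions, after blotting for product and albumin.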